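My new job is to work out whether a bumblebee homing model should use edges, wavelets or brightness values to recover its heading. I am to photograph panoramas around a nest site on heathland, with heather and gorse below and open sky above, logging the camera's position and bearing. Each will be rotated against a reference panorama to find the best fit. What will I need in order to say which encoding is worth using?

Most people would start by scoring edges and wavelets against raw greyscale. That could hand me an easy but misleading win. In simulated tussocks, with level and unobstructed views, raw greyscale is about the weakest choice, but zeroing its sky brings it alongside Canny and past wavelets at 1°/px. My pictures will contain sky, so the pixel baseline deserves my attention first.

I have different plants and real weather, and zero isn't established as the best fill, so I will choose the baseline on my own images. I'll build a sky mask and inspect it over the photographs. I want to see whether it takes in sunlit gorse flowers or leaves out grey cloud.

Then I'll select a few dozen views with known bearings, displaced enough that some matches go wrong. If they all succeed, I can't separate the options. I'll prepare each as raw greyscale, with sky set to zero, and with sky set to the mean intensity of the terrain. The reference gets the same processing each time. For each version, I'll find the rotation with the smallest image difference and count heading errors above 22.5°. If either fill fails least, it becomes my baseline. If raw fails least, raw stays.

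For the main comparison, my score will be the sideways displacement at which 10% of locations exceed that error. I'll calculate it at 0.5, 1, 2 and 4°/px, including first-level vertical Haar detail magnitudes at the finest setting and horizontal details at the coarse ones as my first wavelet candidates.

Next I'll add 5° and 10° of pitch and roll, and an obstruction. I expect the winner to change. Among simulated tussocks, sky-adjusted pixels usually lead under roll, but fall behind wavelets under strong pitch and do badly when obstructed.

My table will show raw and sky-adjusted pixels for every combination. I'll recommend edges or wavelets only for the combinations in which they beat the better pixel score.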